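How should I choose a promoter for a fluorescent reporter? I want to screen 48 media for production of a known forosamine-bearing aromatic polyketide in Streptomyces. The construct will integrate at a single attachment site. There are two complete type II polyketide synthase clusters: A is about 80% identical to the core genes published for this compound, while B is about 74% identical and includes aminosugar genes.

Best answer: Drifting plasmid copy number is little concern with an integrated reporter. The harder part is choosing between relatives that both moderately resemble a reference. Machinery shared by many pathways probably reflects ancestry more than end product, so the nearest relative may do another job. Choose A on its score, and you could select media that induce the wrong pathway while discarding the useful ones.

Search the genome by tblastn with the forosamine enzymes SpnO, SpnN, SpnQ, SpnR and SpnS. If full-length hits gather in B near a glycosyltransferase, start from the hypothesis that B makes the whole compound, backbone included. A real producer can lose on every core gene.

Experience in other labs is mixed, so test this before screening. Compare both clusters' transcripts in producing and nonproducing cultures, then inactivate the ketosynthase that tracks production. If the compound vanishes and complementation restores it, use the promoter driving that ketosynthase.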